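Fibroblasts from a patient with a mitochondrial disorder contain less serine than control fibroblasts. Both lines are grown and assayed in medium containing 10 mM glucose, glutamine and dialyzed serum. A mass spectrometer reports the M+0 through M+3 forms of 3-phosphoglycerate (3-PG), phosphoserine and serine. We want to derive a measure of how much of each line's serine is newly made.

The usual approach labels the growth sugar, which falls short when that sugar barely labels 3-PG. Galactose cultures have this problem and call for a 10–30 minute labeled glucose spike. These fibroblasts already grow on glucose, so substitute 10 mM [U-¹³C₆]glucose as usual.

Let p be the M+3 fraction of 3-PG after natural-abundance correction. Serine inherits all three carbons, so if a share f is newly made, its M+3 fraction is s ≈ fp. Once labeling plateaus, compare f ≈ s/p between lines. Carbon exchange with glycine makes this an underestimate.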